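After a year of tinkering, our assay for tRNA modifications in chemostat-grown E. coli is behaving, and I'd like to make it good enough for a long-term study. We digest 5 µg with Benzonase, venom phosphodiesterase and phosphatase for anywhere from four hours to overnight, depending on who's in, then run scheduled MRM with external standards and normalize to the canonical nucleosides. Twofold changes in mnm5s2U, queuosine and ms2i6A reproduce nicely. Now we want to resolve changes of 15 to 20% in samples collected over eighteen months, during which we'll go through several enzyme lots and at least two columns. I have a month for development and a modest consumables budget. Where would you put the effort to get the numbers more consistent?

Put most of the effort into one batch of isotope-labeled E. coli tRNA, enough for the whole study. Grow it on 13C glucose, confirm all three targets are labeled, and store single-use aliquots at −80 °C. Spiking before digestion corrects for losses and for response changes between columns, which canonical normalization misses.

Next, fix the digestion time. Compare 2, 4, 8 and 16 hours, and pick a convenient point where all three plateau. Even then, some mnm5s2U may remain as its dinucleotide with uridine ([M+H]+ 610.121) or an unidentified +154 Da product (about 458.1) that longer digestion seems to favor. Labeled tRNA should compensate, but check both forms with each enzyme lot. Use unfiltered digests as a check on ms2i6A losses if you filter.

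Digest an unlabeled reference pool in triplicate with every batch, and use it to bridge enzyme lots and columns. Aim for between-batch CVs near 5%, with four or more independent cultures per condition. Where possible, bank pellets and process comparisons together in random order.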